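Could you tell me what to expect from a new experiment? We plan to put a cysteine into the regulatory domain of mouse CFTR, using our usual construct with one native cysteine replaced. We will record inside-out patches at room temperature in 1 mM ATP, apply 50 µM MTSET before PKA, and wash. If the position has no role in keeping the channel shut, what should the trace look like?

Your prediction depends on how the usual construct behaves alone, and you don't mention measuring that. Engineered stocks can have properties nobody selected, which then get charged to the experiment. In worms, two copies of a transgene for stimulating egg-laying neurons with light sometimes disturb those neurons' development, for unknown reasons. Low egg counts could then be blamed on the mutation under study.

Your construct corresponds to that transgene, and it still has cysteines, so the trace may not be flat. In human C832A-CFTR, MTSET can raise current about threefold, persisting after washout, probably through native cysteines. Responsive sites rise more like 12- to 21-fold. An irrelevant position could therefore look like a modest hit. Not every lab sees the same thing, and for mouse CFTR this is only a suspicion.

To settle it, patch the parent first. Record three minutes in ATP, apply MTSET to a plateau, wash in ATP, and finish with 75 nM PKA. Count your site as responsive only if its fold increase with MTSET significantly exceeds the parent's. Hold off on MTSES, since 50 µM can inhibit the human parent strongly and irreversibly.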